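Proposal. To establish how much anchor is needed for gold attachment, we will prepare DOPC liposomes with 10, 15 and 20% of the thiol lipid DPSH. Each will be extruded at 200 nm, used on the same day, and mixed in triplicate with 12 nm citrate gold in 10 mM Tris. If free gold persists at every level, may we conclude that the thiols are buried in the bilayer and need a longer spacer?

Review. The ingredient being varied supplies surface charge along with the reactive group. Wherever that charge matches the charge of the intended partner, adding more binding sites also strengthens the force that keeps the partner away. At low ionic strength, a whole series can fail even with every site exposed.

Each DPSH molecule adds an anionic phosphate. At 10%, the vesicles are already around −35 mV, enough to keep citrate gold off, and there is no reason to expect the higher levels to help. Persistent free gold would therefore say nothing about burial, and you might spend months making an unnecessary spacer lipid.

Supplying thiol is insufficient by itself, so please make the vesicles positive before offering them gold. Since composition is your variable, do this temporarily. Titrate each preparation, at 9 mg/mL, with 1 M HCl until its zeta potential changes sign, which may take a pH near 2. Add it to the gold at 100 µL per 220 µL, in 50 µL portions every three minutes. Never acidify the gold alone, as it aggregates within minutes. Stir for two hours, dialyze overnight against cold Tris, and check the pH. Attachment survives removal of the acid, so you can then compare the formulations in your intended buffer.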